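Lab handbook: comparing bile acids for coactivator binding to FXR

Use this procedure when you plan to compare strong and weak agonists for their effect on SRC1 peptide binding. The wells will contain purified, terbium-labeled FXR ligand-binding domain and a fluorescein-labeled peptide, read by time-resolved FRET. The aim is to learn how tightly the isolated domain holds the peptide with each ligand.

The signal arises when bound peptide brings fluorescein close enough to accept energy from terbium. In HeLa two-hybrid assays, a similar ligand comparison can mislead, since weaker bile acids give no SRC1 signal unless RXR is cotransfected. Here the question concerns purified FXR by itself. Whether RXR strengthens FXR's binding or helps bridge the coactivator, adding it would change what is being measured, so the standard procedure applies.

1. Dispense a fixed, low concentration of FXR as the only receptor, so that binding can be assigned to it.
2. Add vehicle or ligand at matched solvent concentration, because solvent can affect the signal. Include obeticholic acid to confirm that the protein responds.
3. Titrate the peptide, since a single concentration cannot give an affinity.
4. Run matching wells with donor label but no FXR, to measure background at each peptide concentration.
5. Read once the signal is stable, so that the curves reflect equilibrium.
6. Subtract background, fit the curves and report the apparent affinities for FXR alone.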